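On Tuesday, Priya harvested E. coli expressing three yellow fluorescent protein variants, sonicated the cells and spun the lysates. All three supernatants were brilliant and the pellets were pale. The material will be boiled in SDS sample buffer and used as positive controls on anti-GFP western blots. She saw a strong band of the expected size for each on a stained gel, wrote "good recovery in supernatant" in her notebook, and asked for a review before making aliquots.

These samples are going to be boiled in SDS, so all Priya needs from the extraction is enough protein of the right size. Her procedure suits that purpose, and her notebook entry claims only what she observed.

A bright supernatant can mislead when someone uses it to judge solubility, for instance when choosing a fusion tag. Fluorescent proteins can glow while aggregated, and sonication can carry the aggregates into the liquid. That question calls for extraction in a mild detergent such as B-PER, without sonication, and measurement of the fraction of fluorescence released. Labs have had mixed results with that distinction, so anyone ranking tags should check it by lysing split cultures both ways.

Priya is making no such ranking. Any dispersed aggregate will be denatured along with the rest and will serve just as well as antigen. She should go ahead and add sample buffer, heat the samples, blot a short dilution series to choose a loading that does not saturate, and freeze the aliquots. There is no reason to repeat the lysis.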